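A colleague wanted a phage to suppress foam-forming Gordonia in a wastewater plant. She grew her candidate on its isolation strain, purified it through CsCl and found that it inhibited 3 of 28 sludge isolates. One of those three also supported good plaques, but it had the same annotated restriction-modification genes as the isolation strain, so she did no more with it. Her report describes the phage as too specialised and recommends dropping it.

The rejection is premature, because she has characterised only one stock. A different producing strain can change spot coverage severalfold, potentially from about a tenth of a panel to over two thirds. This can happen with an unchanged phage genome, after CsCl purification and between hosts whose defence annotations match. Host-dependent methylation is suspected, and none of those checks measures it.

She should grow the plaque-purified phage on both permissive strains and spot the stocks together at matched titre in triplicate, distinguishing clear, turbid and absent zones. She should report both counts and their Dice overlap, calculated as twice the shared positives over the summed counts.

Any difference calls for retesting purified stocks, sequencing both for mutations and stray prophages, and exchanging hosts to see whether the range follows. Dilution plating must then show whether the phage multiplies on the added isolates.

Broadening is not assured. The evidence comes from few hosts in other bacteria, and isolates without the receptor will stay resistant. For now, her conclusion should read "narrow when grown on the isolation strain".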